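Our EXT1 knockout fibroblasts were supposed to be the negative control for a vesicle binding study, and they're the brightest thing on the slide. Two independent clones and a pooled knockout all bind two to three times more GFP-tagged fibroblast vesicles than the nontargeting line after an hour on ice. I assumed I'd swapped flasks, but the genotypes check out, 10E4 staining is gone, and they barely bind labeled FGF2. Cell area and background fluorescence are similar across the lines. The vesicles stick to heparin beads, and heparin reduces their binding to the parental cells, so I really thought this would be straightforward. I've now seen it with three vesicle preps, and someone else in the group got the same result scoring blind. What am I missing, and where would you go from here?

My best bet is that the result is real and you've removed a barrier. Heparan sulfate can hinder fibroblast vesicles attaching to fibroblasts, and your controls establish that it is gone. Binding to heparin beads and inhibition by heparin only show that the vesicles can bind heparin. They don't show that cellular heparan sulfate is the receptor, since heparin is more sulfated and can block other interactions too.

The chains may repel negatively charged vesicles or cover better binding sites. Their role varies between systems, and in some they promote uptake, so check this in your cells. Next I'd suspect adaptation to chronic loss, such as more chondroitin or dermatan sulfate, or altered matrix or receptors. The vesicles also carry their own heparan sulfate, which could bind vacated heparin-binding sites on proteins such as fibronectin, though it more likely adds to the barrier.

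The quickest discriminator is to treat parental cells with heparinase I/III, about 10 mIU/mL for an hour at 37°C, confirm loss of 10E4, and bind on ice beside the knockouts. If acute removal raises binding, that favors a barrier. If binding stays level or falls, the knockouts have probably adapted.

In the same experiment, treat both lines with chondroitinase ABC at about 0.1 U/mL, test heparin at 10 and 100 µg/mL, and include heparinase-treated vesicles, cleaned by size exclusion alongside a mock digest and matched by particle count. Set gain on the brightest condition, with room for at least five times parental signal. Loss of the excess with chondroitinase implicates compensating chains. A rise after digesting the vesicles suggests their heparan sulfate is a barrier too, while a loss suggests it is the ligand. If neither digest removes the excess, try an RGD peptide or a β1 integrin blocking antibody.

Also look at your existing images for where the GFP sits, then costain for fibronectin and collagen I. A fibrillar pattern would point to matrix binding, which similar cell areas wouldn't reveal. Re-expressing EXT1 is the confirmation you'll want for publication, but I wouldn't make more clones.

Meanwhile, retire the knockout as your negative control. Use wells without vesicles for background and parental cells plus heparin as the reduced-binding reference.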